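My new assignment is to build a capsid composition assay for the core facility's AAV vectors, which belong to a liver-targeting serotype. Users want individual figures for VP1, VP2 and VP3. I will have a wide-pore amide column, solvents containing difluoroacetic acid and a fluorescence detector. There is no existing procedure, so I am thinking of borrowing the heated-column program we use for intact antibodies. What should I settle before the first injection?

I should start at 25 °C and leave the antibody oven setting behind. On this sort of column, AAV2's VP1 and VP2 separate almost completely when cool. At 60 °C they overlap, VP2 is credited with some of VP1's fluorescence, and VP1:VP2 reads about half as high. Even their order of abundance can invert. Three recognizable peaks and tidy replicates would give me no warning.

Will our serotype do the same? My guess is that it will to some degree, since its proteins are related, and starting cool costs little. Triplicate injections of one vector at each temperature will tell me. I would look for a deeper valley and a changed ratio on cooling, with VP1 plus VP2 keeping the same share.

For the measurement, I will excite at 280 nm, read at 348 nm and multiply each peak's fraction of the total capsid protein area by 60. Lacking calibration, I must call those apparent copies. I will also request intact mass spectrometry to confirm identities and ranking. The first draft of the procedure will specify 25 °C.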